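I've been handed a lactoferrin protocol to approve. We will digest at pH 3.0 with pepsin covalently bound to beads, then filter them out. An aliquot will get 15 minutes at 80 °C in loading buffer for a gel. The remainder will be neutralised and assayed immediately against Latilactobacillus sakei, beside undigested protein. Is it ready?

Incomplete digestion could confuse the result, but the gel will reveal surviving lactoferrin.

The 80 °C step catches my eye, because heating can strip a mixture of its more delicate activities. Used to stop pepsin, it can weaken a lactoferrin digest about twentyfold compared with stopping at pH 8.0, whatever the heat tolerance of the peptide lactoferricin.

But the heat has to reach the material whose activity is measured. Following the tubes, I see that only the gel aliquot gets hot, and I want that denatured anyway. The bacteria receive fresh, unheated digest, whose reaction ended when the beads came out.

I'll approve it as written: filter off the enzyme, heat the gel sample, and neutralise and assay the rest straight away.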